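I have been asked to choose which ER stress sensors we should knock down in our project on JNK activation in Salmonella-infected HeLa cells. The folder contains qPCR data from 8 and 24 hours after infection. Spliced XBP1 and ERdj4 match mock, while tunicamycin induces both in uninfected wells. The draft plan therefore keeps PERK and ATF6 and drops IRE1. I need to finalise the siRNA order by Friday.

Dropping IRE1 could discard the very sensor driving JNK. Infection can deplete RTCB, the ligase that completes XBP1 splicing, while phosphorylated IRE1 still signals through TRAF2. ERdj4 merely echoes splicing.

Reports differ between labs, so I need to check our cells. I will collect lysates with phosphatase inhibitors at 1, 4, 8 and 24 hours, divide phospho-Ser724/total IRE1 by the time-matched mock ratio, and blot RTCB and phospho/total JNK. Reproducibly increased IRE1 phosphorylation counts as activation, with splicing recorded separately. Two independent IRE1 siRNAs go on the order to verify the band and test JNK's dependence.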